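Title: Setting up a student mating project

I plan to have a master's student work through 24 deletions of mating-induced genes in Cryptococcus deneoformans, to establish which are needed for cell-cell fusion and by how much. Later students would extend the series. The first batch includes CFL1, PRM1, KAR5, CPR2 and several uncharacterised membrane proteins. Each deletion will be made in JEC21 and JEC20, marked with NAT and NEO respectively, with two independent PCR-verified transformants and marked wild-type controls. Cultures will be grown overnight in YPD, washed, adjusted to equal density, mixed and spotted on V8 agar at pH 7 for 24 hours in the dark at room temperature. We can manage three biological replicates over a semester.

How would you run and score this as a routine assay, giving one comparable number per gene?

The markers invite us to scrape each spot, plate on nourseothricin plus G418, and count colonies. So let's follow a cell all the way to that colony. On V8 it senses pheromone, reaches a partner and fuses. It then holds two separate nuclei and may start growing a filament. To be counted, it must come off the agar, survive spreading, and keep both markers through days of growth, as either a dikaryon or a diploid.

Only the first part of that journey is cell-cell fusion. A KAR5 mutant could fuse normally yet fail to form a stable diploid, particularly if we select at 37 °C. Room-temperature selection permits dikaryotic growth, but then filament defects can matter. CFL1 affects adhesion and filamentation, so its deletion could change both recovery and the number of cells in each colony-forming clump. Wild-type normalisation cannot remove these effects, because they depend on the deleted gene. For the uncharacterised proteins, we would not know which step had failed.

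Other worries carry less weight. A wild-type partner might mask a PRM1 defect, but having deletions in both mating types lets us cross mutant with mutant. Washing removes the rich medium, V8 at pH 7 suits this species, and independent transformants guard against stray mutations.

I am fairly confident that colony counts alone risk mislabelling later defects as fusion defects, so I would score fusion directly, with two additions. First, give the parental backgrounds different cytoplasmic fluorescent proteins before making the deletions. Cross mutant with mutant, image the spots in place, and count fusion events showing shared cytoplasm, counting each connected structure once. Second, run a wild-type time course to check that events are frequent enough and still distinguishable at 24 hours, fixing an earlier time if filaments obscure them. Each gene's number is then fusion events per cell of the scarcer parent in thin, countable fields, divided by the same-day marked wild-type value and averaged across transformants.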